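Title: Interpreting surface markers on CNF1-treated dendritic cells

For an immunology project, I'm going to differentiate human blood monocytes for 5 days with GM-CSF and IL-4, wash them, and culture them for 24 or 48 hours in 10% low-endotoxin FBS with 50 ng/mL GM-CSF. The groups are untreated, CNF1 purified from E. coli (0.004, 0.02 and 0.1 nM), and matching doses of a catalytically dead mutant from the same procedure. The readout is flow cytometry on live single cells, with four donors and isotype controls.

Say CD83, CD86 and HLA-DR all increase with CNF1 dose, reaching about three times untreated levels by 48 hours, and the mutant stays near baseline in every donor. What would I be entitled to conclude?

Let's start with what else could mature these cells. A protein from E. coli can carry endotoxin, which raises all three markers. But the dead mutant went through the same procedure and stays at baseline at matching doses. For contamination to explain our result, the active preparation would need substantially more of it. That is possible between batches, and an endotoxin assay or heated aliquot would check it, but it is much less likely than an effect of the enzyme.

We should also consider that CNF1 activates Rho GTPases and can enlarge cells, raising background fluorescence and total surface staining. Our isotypes and scatter measurements will reveal much of that. Size alone is a poor explanation for a threefold rise that includes CD83, which immature cells barely express.

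So we can conclude that CNF1 induces dose-dependent phenotypic maturation of human monocyte-derived dendritic cells, and that this requires its catalytic activity. Rho-family activation is the likely route, although we haven't identified the GTPase or excluded amplification by secreted cytokines. To claim functional maturation as well, we would need cytokine measurements and a T-cell stimulation assay.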